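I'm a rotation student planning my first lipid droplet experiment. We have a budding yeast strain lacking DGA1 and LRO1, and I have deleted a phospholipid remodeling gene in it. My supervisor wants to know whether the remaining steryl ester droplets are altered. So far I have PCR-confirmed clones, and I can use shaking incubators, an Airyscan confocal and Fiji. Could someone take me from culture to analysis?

Most people would start by growing both strains at 30°C and comparing average diameters. That invites a false negative, because this background makes so few droplets at 30°C, and such small ones, that even a seipin deletion barely stands out. **The choice that matters most is to grow at 37°C for 24 hours.** Cells then store more steryl ester in more droplets, and seipin mutants clearly show both tiny and supersized ones. A week-long culture is unnecessary.

1. Start at least three independent overnight cultures each of the parent, your mutant, and sei1Δ or ldb16Δ in the same background.
2. Inoculate inositol-free synthetic medium containing 2% glucose at OD600 0.1.
3. Give one set 24 hours at 37°C and 200 rpm, and run its twin at 30°C. Verify stationary phase and viability, since heat sensitivity would confuse the result.
4. Add BODIPY 493/503 to 1 µg/mL and acquire super-resolution stacks through entire cells.
5. Make maximum projections, threshold, and apply watershed. Keep objects with circularity 0.8–1.0, using the fitted ellipse's major axis as the diameter. Look through the rejects for clusters.
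6. Size roughly 1,500 droplets per genotype. Count droplets in 100 or more cells, recording zeros too.
7. Bin diameters at 0.05 µm and compare Gaussian and log-normal fits by Akaike's information criterion, where lower is better. Expect a roughly Gaussian parent and a seipin control that loses that shape. Averages can hide this.

Believe "no effect" only when warming increases the parent's droplet count and the seipin control is unmistakably abnormal.

Heat also shifts phospholipids, acyl chain saturation and diacylglycerol, and your gene may not respond as seipin does. For an unheated check, delete it in cells lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow in raffinose and add 2% galactose. Most control cells form droplets within an hour, while seipin mutants lag and look abnormal at 24 hours.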